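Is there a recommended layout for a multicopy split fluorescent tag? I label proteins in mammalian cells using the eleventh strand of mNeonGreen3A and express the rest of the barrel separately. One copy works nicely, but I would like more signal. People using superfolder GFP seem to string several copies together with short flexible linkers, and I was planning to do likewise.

Each copy lights up only if it is free to bind strands 1–10. Superfolder GFP repeats manage this, but four native mNeonGreen3A copies scarcely beat one. Structure prediction suggests that they self-associate.

Keep the linkers, but use only residues 1–13 in every repeat, discarding the closing aspartate and methionine pair. Try appending one or two aspartates, with either phenylalanine or tyrosine at position 12. Not every edit helps, and single tags can mislead, so choose by comparing expression-normalized brightness of whole arrays, including the native one, on a folded protein.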